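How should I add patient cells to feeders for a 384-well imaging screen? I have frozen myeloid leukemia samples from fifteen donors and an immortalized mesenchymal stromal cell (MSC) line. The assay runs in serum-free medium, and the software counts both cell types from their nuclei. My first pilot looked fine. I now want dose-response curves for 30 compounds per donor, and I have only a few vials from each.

The usual approach is to suspend the thawed cells in fresh medium and pipette them onto the feeders, but this can make the monolayer detach. Holes open within a day and may develop into mixed clumps that defeat segmentation and distort the curves. A clean pilot does not rule this out, because even vials from one donor can behave differently.

The most useful change is to deliver every sample in MSC-conditioned medium.

1. About six days before thawing, start separate MSC dishes in growth medium.
2. Three days before thawing, when they are about 70% confluent, rinse with PBS and replace the medium with your serum-free screening medium.
3. One day before thawing, plate washed MSC in 30 µL of fresh screening medium per well.
4. On thawing day, collect the medium from the dishes and spin out loose MSC. Suspend the leukemia cells in this supernatant immediately, without diluting it.
5. Leave the 30 µL in each well and gently add 15 µL of suspension. The required density is cells per well divided by added volume, so 15,000 cells would need 1 million per mL.
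6. Wait 24 hours, add compounds in minimal volume, and image after another 72 hours.

These volumes are an untested adaptation of a 1536-well method. Titrate both cell types until you have a continuous layer and separable nuclei.

Examine the cocultures before dosing and at readout. Low MSC counts and scattered replicates in vehicle wells are further warnings. Keep a spare vial, because strong detachment can still occur and calls for a repeat.

The mechanism is unknown, and the evidence is limited to one MSC line. Check your own by splitting several samples between fresh and conditioned medium. Where both layers hold, final viability and half-maximal concentrations should agree about as closely as independent repeats. Slightly lower viability on day one in conditioned medium need not persist.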